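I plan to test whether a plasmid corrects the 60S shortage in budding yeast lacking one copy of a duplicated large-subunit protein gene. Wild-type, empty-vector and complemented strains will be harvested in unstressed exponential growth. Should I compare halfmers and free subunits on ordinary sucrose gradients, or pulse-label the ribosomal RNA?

Best answer: Reading a process from a peak's position goes wrong when another process supplies particles of matching size. Human cells given anisomycin illustrate this. They form halfmers even without the splitting trigger ZNF598, perhaps from queued initiation complexes, so its activity must be read from polysomes shifting into 60S and 80S.

You are neither inducing collisions nor attributing halfmers to splitting. Your conditions are the textbook ones: when 60S is scarce, small subunits wait at start codons for a partner, and halfmers report that shortage.

Ordinary gradients will do. Load equal absorbance from each strain. Successful complementation should shrink the halfmers and return the free 60S-to-40S ratio towards that of the wild type.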